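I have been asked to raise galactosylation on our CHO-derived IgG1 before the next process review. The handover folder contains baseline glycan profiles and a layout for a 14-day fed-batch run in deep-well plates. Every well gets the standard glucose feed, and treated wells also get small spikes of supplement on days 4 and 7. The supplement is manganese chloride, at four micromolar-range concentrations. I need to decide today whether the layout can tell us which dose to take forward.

Could spiking hide a useful effect? It could with galactose or fucose, which may look inactive on top of full glucose yet work when they replace a substantial share of it. Reports on that differ between labs, so I would check both regimens if we added a sugar.

But my supplement is manganese, a galactosyltransferase cofactor that acts at trace levels. It has no need to make up part of the sugar supply. I will keep the spikes and the glucose as planned, compare against untreated wells, and take forward the lowest effective dose that preserves titer.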